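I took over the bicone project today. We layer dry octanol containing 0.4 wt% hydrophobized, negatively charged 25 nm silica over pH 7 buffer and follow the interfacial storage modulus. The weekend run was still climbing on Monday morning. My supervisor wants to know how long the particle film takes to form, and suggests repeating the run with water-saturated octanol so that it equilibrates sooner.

I may have no film. The interface can repel negative silica, while water entering octanol appears to make it aggregate and sink. The bicone reads that growing sediment as stiffness, so presaturating could make matters worse. I'll stand dispersions in dry, partly wet and saturated octanol, and dry octanol over buffer, matching the cell's material, depth and run time. Haze and supernatant losses will show when to stop interpreting the modulus. Separately, I'll compare pendant drop tension with a particle-free blank. Haze, unchanged tension and no plateau would mean probable sedimentation.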